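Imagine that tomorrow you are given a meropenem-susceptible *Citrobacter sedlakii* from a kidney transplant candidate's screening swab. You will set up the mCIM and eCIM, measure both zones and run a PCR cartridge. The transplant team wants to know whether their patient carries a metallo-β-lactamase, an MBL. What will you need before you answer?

If both plate tests are positive and the cartridge finds nothing, you can go wrong in two directions.

You might believe the plates. But this species, given extra SED-1 gene copies, can produce both positives with no MBL. A loopful is an enormous number of cells, enough for feeble serine activity to strip the disk. We suspect SED-1 itself does the work, though that is unconfirmed, and why EDTA enlarges the zone remains an open question.

Or you might believe the cartridge and the low MIC. But an IMP-27 producer can look just like that. Even ceftazidime-avibactam susceptibility won't exclude an MBL.

So test the enzyme again. Repeat the mCIM with imipenem in one tube and imipenem-relebactam in another, using a 1 µL loopful, 2 mL broth and four hours at 35°C. Lacking an established cutoff, you need KPC, NDM and negative controls. If relebactam brings back even part of the zone, that favors a serine enzyme, though it could be a true carbapenemase. Sequence anything unresolved. Until then, tell the team that the class is unconfirmed and precautions stay on.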